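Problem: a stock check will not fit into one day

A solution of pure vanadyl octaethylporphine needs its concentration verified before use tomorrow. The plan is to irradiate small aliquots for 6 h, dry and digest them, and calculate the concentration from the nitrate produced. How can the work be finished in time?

Remove the irradiation. This compound is almost fully converted without it by 0.05 M persulfate in 0.5 M NaOH (1.35 g recrystallized K2S2O8 and 2.0 g NaOH per 100 mL). Dry aliquots and solvent blanks under high-purity N2, add reagent, and autoclave, trying 55 min at 120°C first. Divide blank-corrected moles of nitrate by four times the aliquot volume to obtain the concentration.

Extracts and other pigments should stay on UV until splits run with and without it agree in yield and δ15N. For this stock, digest directly today.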